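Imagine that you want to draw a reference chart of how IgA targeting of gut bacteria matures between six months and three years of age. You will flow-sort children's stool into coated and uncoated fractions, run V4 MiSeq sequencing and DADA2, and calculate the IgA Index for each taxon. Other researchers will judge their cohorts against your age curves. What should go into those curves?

First, before you rarefy, write down each child's log2 ratio of IgA+ reads to IgA− reads. Why? The overall index profile tracks that imbalance even after you equalize depths, though we don't know that depth causes this. If imbalance also changes with age, you could mistake it for maturation.

So plot it against age, test it against the profiles by PERMANOVA, and enter it with batch when fitting your curves. That is a usable adjustment, with no proof of better accuracy. Draw every curve twice, with the term and without, and publish both.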